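Why does a signal sometimes outlast the part thought to produce it? Human cells need the chaperone COSMC to build a particular surface sugar efficiently, but knockouts can still stain weakly for it. A related chaperone probably keeps a little synthesis going.

A plant immune receptor can also keep associating with a pathogen protein after the domain that recognises it is removed. Other parts of the receptor hold the association together, although no defence response follows. Neither assay says which route produced its signal.

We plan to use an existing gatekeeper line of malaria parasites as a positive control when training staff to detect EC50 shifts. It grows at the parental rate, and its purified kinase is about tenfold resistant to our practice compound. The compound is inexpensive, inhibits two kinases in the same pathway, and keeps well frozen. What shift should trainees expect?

Parental growth, like the stain or the association, may persist by another route. Gatekeeper substitutions can cost half an enzyme's activity, and the pathway's other kinase may cover the deficit, much as the spare chaperone seems to. Here, though, the compound also attacks the stand-in. Trainees could see no shift, or even greater sensitivity, and be blamed for sound work. Compensation is only the probable explanation, drawn from one kinase, so establish this line's behaviour first.

1. Compare substrate phosphorylation by equal amounts of mutant and parental enzyme, without inhibitor.
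2. Titrate the practice compound and a selective inhibitor of the other kinase on both lines.
3. Also titrate an unrelated drug and a second target inhibitor that spares the other kinase and is resisted by the mutant enzyme.
4. Suspect compensation if the mutant is hypersensitive to the other kinase's inhibitor but neither of these. Adopt a compound for training only if it gives reproducible resistance in cells.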